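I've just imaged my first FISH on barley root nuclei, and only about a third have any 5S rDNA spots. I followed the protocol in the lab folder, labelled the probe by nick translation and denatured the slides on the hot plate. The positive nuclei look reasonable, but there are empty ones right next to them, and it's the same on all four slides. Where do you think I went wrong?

You probably did very little wrong. Good spots show that the labelling and hybridization worked, and empty neighbours most often mean that leftover wall or cytoplasm is keeping the probe out. I'd check these in order:

- Look for a film over the empty nuclei by phase contrast. If it's there, extend the cellulase and pectinase digestion by 15 to 30 minutes and use only the terminal 1 to 2 mm of root. Before hybridizing, try 0.01% pepsin in 10 mM HCl for 5 to 10 minutes at 37 °C.
- If they look clean, denaturation may be marginal. Measure the hot plate surface and try 80 °C for two to three minutes, with the slide lying flat.
- Run some probe on a gel. You want roughly 200 to 500 bp, so digest longer if it's bigger, as long fragments penetrate poorly.

Before making anything new, focus right through a few empty nuclei, because 5S spots are easily missed in one plane. Next time, compare slides with and without pepsin, and add a labmate's working 45S probe in another colour. Nuclei lacking both signals point to access or denaturation, while 45S alone points to a weak 5S probe.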